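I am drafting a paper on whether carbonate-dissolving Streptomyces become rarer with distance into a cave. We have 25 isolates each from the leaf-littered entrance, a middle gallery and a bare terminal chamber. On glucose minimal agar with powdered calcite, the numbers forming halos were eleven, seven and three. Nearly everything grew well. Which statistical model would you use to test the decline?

A halo count reflects the medium as well as the strains. In cave Streptomyces, glucose can shut down clearing on minimal agar, although it encourages clearing on dilute nutrient agar. Your plates may have missed most dissolvers, and if deep isolates are more sensitive to sugar, that alone could create your decline. No model can separate those explanations using these counts.

I would proceed in this order.

1. Above all, retest all 75 isolates without added sugar. One litre of medium takes 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃. Name the nitrogen source in the paper, because ammonium salts can cause acidification during growth.
2. In parallel, spot them on a batch differing only by 5 g/l glucose, since some may depend on it.
3. Space permitting, also use 1:100 nutrient agar with 2.5 g/l CaCO₃, both with 2 g/l glucose and without. Give up the latter first if shelves are full.
4. Leave everything, including uninoculated blanks, at 28°C for four weeks. Note growth and halos in separate columns.
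5. For each zone, tabulate the proportion positive per medium and the proportion positive on any. The second figure is a lower bound. Describe the rest as having no detectable dissolution on the named media.
6. Within each zone, set the number clearing minimal agar only without glucose against the number clearing it only with glucose. This gives the local direction of the effect.

Please do not scale up your existing counts instead. Support for this effect is limited, and strains from the richer entrance may behave differently.

You can then fit a logistic regression of clearing against zone, separately for each medium and for clearing on any. A decline confined to glucose plates would suggest a changing response to sugar. In either case, frame the result as capacity in culture, since halos cannot show that rock is dissolving underground.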